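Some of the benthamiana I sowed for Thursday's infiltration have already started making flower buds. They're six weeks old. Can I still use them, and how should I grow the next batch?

Yes, go ahead on Thursday. Plants that are just budding usually express well enough, although yields can be lower and more variable. Pinch out the buds now and use the two or three youngest well-expanded leaves. For quantitative comparisons, spread every treatment across budding and non-budding plants, ideally with a control on each leaf. Save the least advanced plants for anything needing high yield.

For the next batch:

- Plan to infiltrate four to five weeks after sowing, since buds at six weeks are normal.
- Sow on the surface of moist compost under a clear lid, then transplant at 10 to 14 days into individual 8 to 10 cm pots.
- Grow at 22 to 25 °C and about 60% humidity, with 16 hours of light at 100 to 150 µmol/m²/s. If they still bud early, try 12-hour days and allow a little longer.
- Water from below without leaving them standing in it, and give a balanced feed weekly once established.
- Space the pots so that leaves don't overlap, as crowding makes plants leggy.

Sowing a small tray every week, with about a quarter more plants than you need, means a delayed experiment will always have plants of the right age.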